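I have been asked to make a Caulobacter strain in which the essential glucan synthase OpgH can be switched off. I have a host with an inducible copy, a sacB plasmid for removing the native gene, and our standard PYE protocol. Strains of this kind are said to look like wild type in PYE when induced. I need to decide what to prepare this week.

That healthy appearance only tells me about maintaining the strain. Making it can still fail in PYE, perhaps because low osmolarity burdens the envelope during transformation and selection. I will pour M2G plates and use M2G plus inducer at every stage, since nobody knows which stage is vulnerable. I should budget three to five days per plating. The support for this is qualitative, so my own PCR screen will be the check. If two dozen candidates contain no deletion, I will reexamine medium and complementation before picking more.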